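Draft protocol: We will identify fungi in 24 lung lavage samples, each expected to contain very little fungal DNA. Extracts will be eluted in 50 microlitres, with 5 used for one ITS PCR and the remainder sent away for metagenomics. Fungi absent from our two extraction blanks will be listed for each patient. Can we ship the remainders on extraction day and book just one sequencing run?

Comments: The schedule leaves no second chance if two controls fail to represent the background in every tube. Trace templates come as whole molecules, and near one per reaction, luck decides which tubes get them. This is established for bacterial 16S reagents, and I suspect it applies to ITS. If so, a reagent mould could miss both blanks and be assigned to a patient, after the extract needed to check it has gone. Clean blanks alone cannot validate a fungus, so allow time for a pilot.

1. Hold the extracts, and divide a blank into five before PCR. Dividing afterwards conceals the variation.
2. If one contaminant dominates throughout, compare each fungus with that contaminant's share in the same sample. Accept those above it, omit those below a fifth of it, and call the rest likely only if no blank contains them.
3. Since that fraction comes from bacteria, move it to where sporadic taxa multiply steeply in the pilot, and check it with a diluted, staggered fungal mock community.
4. If nothing dominates consistently, run replicate PCRs before shipping, and keep only reproducible fungi that controls do not explain.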